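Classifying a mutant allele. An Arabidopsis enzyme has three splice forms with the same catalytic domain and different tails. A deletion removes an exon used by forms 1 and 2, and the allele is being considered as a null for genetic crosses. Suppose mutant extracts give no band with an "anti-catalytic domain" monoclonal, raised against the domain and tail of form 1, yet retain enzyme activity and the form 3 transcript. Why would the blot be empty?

An empty lane shows only that no recognized protein is detectable. A monoclonal can bind anywhere in its immunogen, so one raised partly against a spliced tail can miss a protein containing the advertised domain. This is established for an antibody to Drosophila Mmp1. In the plant it is a plausible explanation, but form 3 might instead be scarce or untranslated, with another enzyme supplying the activity.

To distinguish these possibilities, group identical proteins and align each with the full immunogen. Complete matches should be recognized. Partial matches remain open, so form 2 may well be detected and form 3 may not.

Next, express the three forms separately with tags, and probe one blot for the tag and with the monoclonal in separate channels. A tag-only band for form 3, with expression confirmed by a common-domain antibody, establishes that it is missed. It does not locate the epitope.

If form 3 is missed, reprobe the mutant with an antibody raised entirely against shared sequence. Do not use the allele as a null on the strength of the original blot.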